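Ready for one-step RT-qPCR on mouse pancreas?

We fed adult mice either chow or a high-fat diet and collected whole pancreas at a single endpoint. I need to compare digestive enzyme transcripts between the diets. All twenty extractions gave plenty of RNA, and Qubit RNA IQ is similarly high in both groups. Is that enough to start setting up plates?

Run all twenty on a Bioanalyzer or TapeStation first, and let the RNA integrity number (RIN) decide. Pancreas is loaded with RNase, and IQ can give a comfortable score to RNA too broken to amplify well. If one group suffered more damage, you could mistake that for a diet effect even after normalization, since transcripts break down at different rates.

Aim for RIN of 7 or better with no imbalance between diets. Be wary from 5 to 7, and replace or exclude anything lower. Distinct 28S and 18S bands without smearing on a denaturing gel are your fallback.

The evidence on IQ is sparse and concerns neonatal pig islets, whose RNA on culture days 0 and 1 should be presumed degraded, at about RIN 2 to 3. Check it in your own tissue by comparing IQ, RIN and raw reference Ct at equal input, deliberately including severely degraded extracts. Until IQ proves able to flag those, it can't approve your samples. Publish RIN and exclusions for each diet.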